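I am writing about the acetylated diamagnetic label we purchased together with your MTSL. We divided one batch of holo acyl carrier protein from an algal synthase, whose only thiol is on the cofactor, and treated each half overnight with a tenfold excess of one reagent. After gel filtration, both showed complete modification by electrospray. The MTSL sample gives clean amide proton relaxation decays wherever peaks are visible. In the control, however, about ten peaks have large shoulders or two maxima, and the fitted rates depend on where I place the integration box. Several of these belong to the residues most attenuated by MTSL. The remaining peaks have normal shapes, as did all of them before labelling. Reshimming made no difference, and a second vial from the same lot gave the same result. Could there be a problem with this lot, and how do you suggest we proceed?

The lot is probably fine. On a flexible phosphopantetheine arm, the acetylated label can restrict motion and create two long-lived states of identical mass, probably by docking on the protein. Nearby residues then show two peaks, explaining the overlap with those attenuated by MTSL. Another lot would behave the same way. Neither component, nor their sum, is a reliable reference, because the arm must behave alike in both samples.

I suggest using your MTSL sample as its own control. After finishing the paramagnetic measurements, add about five equivalents of fresh, pH-matched ascorbate, wait until peak recovery stops (about two hours at 25 °C), and remeasure. Avoid DTT and TCEP, which cleave off the label.

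Single peaks close to their holo positions would validate this reference and implicate the acetyl group. If the reduced sample also shows doubling, its cofactor probably occupies two positions, and modest warming may merge the peaks (record both datasets at that temperature). Failing that, interpret the PREs only qualitatively.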